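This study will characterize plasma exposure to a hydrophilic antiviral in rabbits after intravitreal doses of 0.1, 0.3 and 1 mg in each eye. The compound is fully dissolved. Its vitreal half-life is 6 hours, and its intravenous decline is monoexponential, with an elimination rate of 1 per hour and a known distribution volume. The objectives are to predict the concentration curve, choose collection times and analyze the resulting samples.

**Models.** Sending vitreal loss straight into plasma predicts a peak within a few hours. However, drug may cross an intermediate stage almost as slow as vitreal elimination and peak at 10–24 hours. We will describe vitreal (A), transit (B) and central (C) amounts as follows:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − k5·C

Initially A holds both eyes' doses and the others are empty. Concentration is C divided by the distribution volume. Because some drugs do arrive early, we will simulate direct transfer, with k1·A feeding C, alongside k2 values of 0.039, 0.116 and 0.35/h.

**Collection.** Staggered samples at 0.5, 1, 2, 4, 6, 9, 12, 15, 18, 24 and 36 hours will cover both possibilities.

**Estimation.** We will fix k1 at 0.116/h and k5 at 1/h. If exposure is proportional to dose, a single k2 will be fitted to all groups' plasma data.

**Verification.** Transit rests on few compounds and laboratories disagree, so each model will be tested against our ascending, peak and terminal concentrations. Total area cannot decide, since both give dose/clearance. If k2 far exceeds k1, we will report the direct model.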